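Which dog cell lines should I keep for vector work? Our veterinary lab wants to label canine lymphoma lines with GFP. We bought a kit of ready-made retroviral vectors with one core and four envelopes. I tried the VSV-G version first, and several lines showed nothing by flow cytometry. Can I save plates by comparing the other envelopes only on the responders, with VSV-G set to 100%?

Put all four envelopes on all your lines, especially the nonresponders. GFP requires entry followed by a working core, and your pilot cannot tell which failed. A line that shuts out VSV-G may label efficiently through another receptor.

Use equal cell numbers and replicate, dose-matched envelope-free controls. Keep any line that reproducibly exceeds its background with any vector. Recheck negatives a few days later, and leave those that fail everything as unresolved until you have a separate entry assay. If only one envelope works, verify it with a blocking antibody or receptor knockdown.

Setting VSV-G to 100% would make mediocre delivery look excellent wherever VSV-G enters badly. Instead, take the positive fraction p at an unsaturated dose, calculate m = −ln(1 − p), subtract the background m, and divide by stock volume. Compare that titre with the same vector's titre on a fixed susceptible line, reporting negatives as upper bounds.

The supporting evidence is limited and comes from VSV cores, so only your plates can show whether another envelope will work.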